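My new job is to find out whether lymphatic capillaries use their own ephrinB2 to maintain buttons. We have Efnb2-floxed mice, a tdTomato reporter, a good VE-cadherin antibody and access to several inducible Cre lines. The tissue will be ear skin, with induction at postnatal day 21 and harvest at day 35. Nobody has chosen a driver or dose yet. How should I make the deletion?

My instinct is to delete as thoroughly as possible. But that would change the cells I care about along with everything that carries their fluid away. A tributary can deteriorate simply because the channel below it fails, and a network-wide manipulation can't separate that from a local fault.

For me the tributaries are capillaries and the channel is the collector. A strong pan-lymphatic deletion could give convincing pictures of ruined buttons even if capillary ephrinB2 did nothing at all.

At this age, Efnb2 loss that hits collectors and spares capillaries is enough to disorganize buttons within two weeks in otherwise unchallenged ears. The reason is probably impaired flow, though that remains unmeasured. Broad deletion therefore can't establish autonomy, and unrecombined capillaries above damaged collectors can't define normal.

I need mutant capillary cells draining into healthy vessels. I'll use a capillary-restricted driver if the reporter validates one at day 21, or else lower the tamoxifen until deletion is sparse, confirming gene loss in labelled cells. I'll check collector junctions and tracer drainage before scoring anything. Then I'll compare button length, spacing and orientation with capillaries from tamoxifen-treated control littermates, and claim a local requirement only if deleted cells are abnormal while their collectors remain healthy.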